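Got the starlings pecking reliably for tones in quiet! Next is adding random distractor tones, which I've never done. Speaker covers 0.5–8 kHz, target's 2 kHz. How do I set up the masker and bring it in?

Start with a faint masker and raise it gradually, keeping the task unchanged.

1. Draw two to four tones log-uniformly from 0.5 to 8 kHz, excluding 1.4 to 2.8 kHz to limit energetic masking.
2. Match the target's duration, use 10 ms ramps, and calibrate across frequency at head position.
3. Play freshly randomized bursts throughout, including catch trials (about 30 percent), so only the target predicts food.
4. Hold the target near 60 dB SPL, with distractors initially 30 dB lower each.
5. Raise them 5 dB after two sessions above 80 percent hits and below 20 percent false alarms.
6. At 50 to 60 dB per distractor, start varying the target for thresholds.

If a bird struggles, step back or temporarily freeze the masker. Keep some quiet trials to distinguish masking from lost motivation.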